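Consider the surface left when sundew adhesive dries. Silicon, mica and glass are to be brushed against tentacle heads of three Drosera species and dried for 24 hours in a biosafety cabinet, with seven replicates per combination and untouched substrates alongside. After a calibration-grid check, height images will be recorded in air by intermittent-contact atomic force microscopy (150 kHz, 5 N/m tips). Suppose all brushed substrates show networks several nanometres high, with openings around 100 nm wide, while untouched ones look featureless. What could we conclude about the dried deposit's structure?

My first question is whether anything besides the adhesive could draw this network, since a height image carries no chemical identity. The substrates could contribute polishing marks, cleavage steps or residues, and a day in cabinet airflow could add dust. But the untouched surfaces share that history and look featureless. Brushing could scratch a surface or transfer cell fragments, though I would expect grooves and scattered lumps, not similar meshes on three different materials. Secreted salts may well be present, but they are unlikely to build a continuous network by themselves in a deposit dominated by polysaccharide.

Next I consider what the tip does. A 5 N/m lever tapping in air is reasonable for a dried polymer film, although residual water could leave it tacky. Dragging would give streaks tied to the scan direction, which a rotated scan would expose. A tip of roughly 10 nm radius will broaden strands and narrow openings by perhaps 10 to 20 nm. That matters for strand widths, but it cannot readily invent 100 nm openings, and heights of several nanometres are far above normal instrument noise.

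Then there are the brushing and drying themselves. Brushing stretches and thins the mucilage, while evaporation collapses it and can bundle chains or open holes by dewetting. These effects could substantially shape the mesh. They would matter if I were claiming a pore size for the wet glue, but here the dried deposit is the very thing being described.

I would therefore conclude that, prepared this way, the adhesive of all three species leaves a porous network with several nanometres of relief and apparent openings of around 100 nm on silicon, mica and glass. Polysaccharide is its likely main constituent, though that is an inference from mucilage composition. The structural reading stands for the dried material, without establishing that the same mesh exists on the living tentacle.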